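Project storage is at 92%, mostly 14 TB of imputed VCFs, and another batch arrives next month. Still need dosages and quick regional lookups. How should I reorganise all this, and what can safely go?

I'd convert the VCFs to PLINK 2 PGEN, one fileset per chromosome, which keeps dosages, supports fast regional extraction and is usually several times smaller. Choose indexed 8-bit BGEN if you need genotype probabilities, or indexed BCF with only GT and DS if your pipelines depend on bcftools.

1. Pilot chromosome 22 on scratch space, using `plink2 --vcf chr22.vcf.gz dosage=DS --make-pgen --out chr22`. Without `dosage=DS`, you get only hard calls. Use `dosage=HDS` for phased Minimac dosages.
2. Compare sample IDs, variant counts, alleles and a region's dosages with the original, allowing for rounding. Check that imputation quality scores survived in the PVAR.
3. Convert the rest one chromosome at a time, deleting each local VCF once its conversion and cold storage copy are verified.
4. Convert next month's batch on arrival, recording its genome build and reference panel.

Regenerable subsets, merge intermediates and duplicate downloads can go now, once you've checked nobody's jobs use them. Look for imputation server zips sitting beside their extracted contents. Keep the pre-imputation genotypes, sample maps, QC records, info files and scripts.

If space is still tight, dropping variants with imputation R² below 0.3 from the working copy often saves a lot. Ask about filesystem snapshots too, since they can stop deletions freeing space for weeks.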